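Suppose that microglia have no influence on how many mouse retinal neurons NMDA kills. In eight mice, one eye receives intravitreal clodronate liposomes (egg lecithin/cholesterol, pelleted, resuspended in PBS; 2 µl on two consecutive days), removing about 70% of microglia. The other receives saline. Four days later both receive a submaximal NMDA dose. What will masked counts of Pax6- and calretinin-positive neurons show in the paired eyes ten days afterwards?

Clodronate liposomes were developed for macrophages in organs such as liver and spleen. Their selectivity relies on phagocytes taking up the particles and on escaped drug crossing membranes poorly and clearing quickly. Your retinal neurons are likewise poor phagocytes, but the vitreous is a small compartment, so free drug could linger and affect them directly. However, pelleting removes most unencapsulated clodronate, and four days allows substantial clearance of what leaks. Saline doesn't control for the lipid, but there is little reason to expect lecithin and cholesterol to shift NMDA killing appreciably. Empty liposomes would check that.

Fewer microglia could also mean slower removal of dead neurons, inflating apparent survival. For that to matter, corpses would have to retain Pax6 or calretinin and a countable shape for over a week. Most NMDA killing occurs in the first few days, and those markers should be gone well before you count.

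Under your supposition, expect about equal counts in the paired eyes. Both will have lost Pax6- and calretinin-positive neurons from the inner nuclear and ganglion cell layers relative to uninjured retina, with no consistent difference from depletion. The submaximal dose leaves room for a difference, so that equality would be informative.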